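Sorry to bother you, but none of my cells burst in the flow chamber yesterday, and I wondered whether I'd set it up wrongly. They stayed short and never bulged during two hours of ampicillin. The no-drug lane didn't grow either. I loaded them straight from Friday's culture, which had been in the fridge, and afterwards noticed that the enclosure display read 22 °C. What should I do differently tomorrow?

Your cells almost certainly weren't growing, as the no-drug lane shows, and ampicillin only bursts growing cells. A refrigerated culture can lag for hours at 22 °C.

Start a fresh overnight today, ideally from a colony. Tomorrow, dilute it 1:200 into warm medium and shake at 37 °C to an OD600 of 0.2 to 0.3, roughly two to three hours in LB. Meanwhile, preheat the enclosure to 37 °C for at least an hour, checking the temperature beside the chamber.

After loading, flow warm medium and wait until you see cells dividing before adding fresh ampicillin at 50 to 100 μg/mL. Expect bulging and lysis within about an hour. If they grow in the flask but not the chamber, check the flow and flush out any cleaning residue.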